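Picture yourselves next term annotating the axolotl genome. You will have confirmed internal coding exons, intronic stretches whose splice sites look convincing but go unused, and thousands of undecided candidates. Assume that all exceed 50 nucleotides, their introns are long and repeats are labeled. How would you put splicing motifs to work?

Test exon-versus-intron contrast, because in humans it beats exon-only coverage, particularly for silencers. Whether salamanders share that advantage needs checking.

Take the combined enhancer and silencer hexamers, ESEcomb and ESScomb. Measure exon coverage, De, dropping 3 nucleotides at each end, and flank coverage, Di, over 100 per side, beyond the nearest 20 upstream and 6 downstream. Divide De − Di by the larger coverage, calling 0/0 zero.

Match your known groups for splice-site strength, length and repeats. Compare De, Di, contrast and two-variable logistic regression by held-out ROC area. Keep the best, cross-validating its cutoff.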